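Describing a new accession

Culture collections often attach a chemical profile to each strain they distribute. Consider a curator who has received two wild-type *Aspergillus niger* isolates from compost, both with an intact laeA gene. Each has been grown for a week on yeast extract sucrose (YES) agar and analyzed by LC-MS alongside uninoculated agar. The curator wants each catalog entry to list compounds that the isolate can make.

The usual choice is productive YES agar, whose flaw is that it can conceal the effect of losing a regulator. Mutants without LaeA still make asperrubrol, atromentin and JBIR86 there, so tests of LaeA dependence belong on Czapek yeast autolysate agar. Here, however, both isolates are wild type and the aim is an inventory, so there is no mutant phenotype to conceal. Keep the YES data, exclude peaks found in the blank, identify the remainder, and list them with the growth conditions. Abundant production is exactly what this task needs.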